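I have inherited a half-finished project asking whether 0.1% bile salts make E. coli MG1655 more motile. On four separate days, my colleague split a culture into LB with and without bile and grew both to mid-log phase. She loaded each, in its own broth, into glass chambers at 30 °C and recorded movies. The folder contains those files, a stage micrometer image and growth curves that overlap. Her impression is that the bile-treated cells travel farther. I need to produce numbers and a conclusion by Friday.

Before measuring anything, I should ask whether bile could have changed the assay itself. That happens with swim plates, where even 0.1% bile salts can soften 0.3% agar and a wider halo may just mean a weaker gel. These cells, however, were filmed in broth. There was no gel to weaken, so the ordinary comparison of treated and untreated cells is the right one.

I have no firmness to match. Nor do I need to wash exposed cells and move them to bile-free plates, which could lose a short-lived response. The movies already show the cells during exposure, so I will go ahead.

1. I will confirm that magnification, frame rate and focal depth were the same in both conditions, then convert pixels to micrometres using the calibration image.
2. I will hide the treatment labels and track every movie with the same settings, checking some tracks by eye and rejecting fields with bulk drift.
3. I will fix one rule for separating swimmers from cells that merely jiggle, and treat cells stuck to the glass consistently.
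4. For each swimmer, I will calculate speed as path length divided by elapsed time. For each culture, I will calculate the motile fraction as swimmers divided by all cells scored. I need both, because bile might change how many cells swim without changing their speed.
5. I will summarise each culture and subtract the control value from the bile value for each day. That gives four paired replicates, however many tracks there are.
6. I will report the mean differences with confidence intervals, alongside the growth curves.

If the treated cells are consistently faster, I can say that bile increased swimming speed under these conditions. Friday's report needs no extra plate controls.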